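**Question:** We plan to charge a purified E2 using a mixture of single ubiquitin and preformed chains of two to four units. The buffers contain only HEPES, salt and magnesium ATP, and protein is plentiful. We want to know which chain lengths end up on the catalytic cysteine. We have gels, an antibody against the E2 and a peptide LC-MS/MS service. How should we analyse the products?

**Answer:** People usually worry about stray thiols discharging the enzyme, but your buffers have none.

With a fragile linkage, the habit is to avoid digestion and rely on gel shifts. Such habits can waste information, because small markers often endure harsh treatment, much as viability dyes remain readable in formaldehyde-killed tuberculosis bacteria. Abundant E2 thioesters can indeed leave identifiable diglycine on cysteine after boiling and trypsin.

Survival helps only when the remnant holds the answer, though, and you want chain length. Trypsin leaves the same diglycine whether the cysteine carried one ubiquitin or four.

Use the customary gel assay. Stop the reaction in nonreducing SDS buffer, run it beside the usual DTT-treated and no-ATP lanes, and blot for the E2. Read the chain lengths from the shifted bands that disappear with DTT.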